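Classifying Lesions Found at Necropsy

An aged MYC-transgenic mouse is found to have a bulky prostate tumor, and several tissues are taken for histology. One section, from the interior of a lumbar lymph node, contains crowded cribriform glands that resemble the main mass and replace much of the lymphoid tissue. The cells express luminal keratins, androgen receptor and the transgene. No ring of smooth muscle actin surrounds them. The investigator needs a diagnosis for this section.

Such deposits form when tumor cells leave the prostate, travel through lymphatics and grow in a draining node. Within the prostate itself, a similar picture would be ambiguous. Cribriform precursors there often lose their muscle while keeping basal cells, so a firm cancer diagnosis requires infiltration and complete loss of p63 or keratin 5. These glands, however, lie inside a lymph node, which has no prostatic ducts to house an in situ lesion. The ordinary reading therefore stands. Report metastatic prostatic adenocarcinoma from the morphology and existing markers, without adding basal stains.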